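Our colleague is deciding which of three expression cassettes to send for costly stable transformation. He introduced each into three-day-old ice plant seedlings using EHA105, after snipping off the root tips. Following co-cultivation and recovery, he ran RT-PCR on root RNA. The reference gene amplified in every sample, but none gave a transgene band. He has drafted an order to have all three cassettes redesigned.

Hold the order, because these root samples cannot show that the cassettes failed. Snipping the tip helps EHA105 transform ice plant seedlings, but expression develops mainly in cotyledons, and roots show none by GUS staining. The reference band shows only that the cDNA was usable. He should repeat the infection, freeze pooled cotyledons after one day of recovery and test their RNA with no-RT and plasmid controls. As evidence for this pattern is limited, he should also stain whole seedlings given intron-GUS in parallel. He can then judge the cassettes from tissue known to express.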